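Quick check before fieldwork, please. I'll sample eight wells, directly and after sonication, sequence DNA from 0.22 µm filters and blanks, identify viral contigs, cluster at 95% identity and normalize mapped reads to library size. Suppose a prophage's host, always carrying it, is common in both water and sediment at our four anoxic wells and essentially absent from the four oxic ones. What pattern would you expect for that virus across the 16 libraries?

A 0.22 µm filter passes many free virions but retains most cells, and an integrated prophage is collected with its host's chromosome. Since every host cell carries this one, its read coverage should follow the host's share of the DNA on each filter, whether or not any virions are produced.

Sonication could release sediment and biofilm bearing other cells and attached viruses, changing the composition of the library. That may raise or lower this prophage's normalized abundance. To erase its signal, however, the added DNA would have to overwhelm the sample while containing very little of the host, which is unlikely because the host is common in the sediment too. At the oxic wells there is essentially no host to release, and no particular reason to expect a large reservoir of its virions.

Related phages could attract or contribute some reads within a 95% identity cluster. Shared genes would usually give patchy coverage, distinguishable from coverage along the whole prophage, so this is unlikely to obscure such a strong contrast.

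The virus should therefore be well represented in all eight anoxic libraries, both direct and sonicated, and absent or near blank levels in all eight oxic libraries. Paired samples may differ in magnitude, with no necessary direction, but the main division will be between anoxic and oxic wells. That pattern would reflect the host's distribution and would not by itself demonstrate active viral replication.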